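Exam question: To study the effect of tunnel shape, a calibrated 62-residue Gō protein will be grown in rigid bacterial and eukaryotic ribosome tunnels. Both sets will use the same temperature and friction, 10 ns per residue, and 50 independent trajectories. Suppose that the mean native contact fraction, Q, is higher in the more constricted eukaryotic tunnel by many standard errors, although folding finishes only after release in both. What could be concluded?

Model answer: Chance is the obvious objection, but a gap of many standard errors between independent sets answers it. The harder issue is that two different passages receive material at one imposed rate. Equal input does not ensure equal clearance. A passage that empties too slowly develops a queue, so a comparison that seems controlled may measure how badly each one backs up.

The input here is elongation, and clearance is outward diffusion of the chain. If the constriction delays that diffusion, more residues could be packed behind it, where they would register as contacts. The gap would be exaggerated, and the eukaryotic tunnel might wrongly be said to stabilise early structure. As it stands, the result would show only that the models differ at this growth rate.

Excessively quick elongation can itself increase Q in a tunnel, seemingly because residues arrive before their predecessors have made room. Folding after release is no protection, since the interval must be long enough for transport too. The limit probably varies with geometry, so each tunnel needs its own test.

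Repeat both sets at 100 ns per residue and compare mean Q, with uncertainties, at every length. Wherever Q falls, check 100 against 1,000 ns. If a queue is responsible, the fast runs should hold more residues in the tunnel at equal length, and pausing growth should remove their surplus contacts. Attribute stabilisation to tunnel shape only if the gap persists at an interval that matches tenfold slower growth in both tunnels.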